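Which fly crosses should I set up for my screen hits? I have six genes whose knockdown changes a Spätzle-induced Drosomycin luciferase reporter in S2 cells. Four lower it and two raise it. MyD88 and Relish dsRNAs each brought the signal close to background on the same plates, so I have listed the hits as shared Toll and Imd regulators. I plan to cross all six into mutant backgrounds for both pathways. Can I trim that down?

Possibly, but revisit the "shared" label before choosing stocks. In S2 cells, Spätzle induction of this reporter requires Relish alongside Dorsal, while PGRP-LC, Imd, Tab2 and Kenny are dispensable. Your Relish result therefore does not show that Imd signalling contributed, and crosses based on it could waste months. Assign the pathway with upstream knockdowns.

1. Calibrate your own cells, because this pattern has not been seen in every lab. Test dsRNAs against those four Imd components and against MyD88, Dorsal, Dif and Relish. Cotransfect each with the reporter, an actin-driven normaliser and the Spätzle construct. Include GFP dsRNA with and without Spätzle, and read at about 48 hours.

2. Divide reporter by normaliser to get R, then calculate percent activity as 100 × R(knockdown) / R(induced GFP). The uninduced value represents complete loss. Expect MyD88, Dorsal and Relish to approach it and the rest to stay high.

3. From then on, use MyD88 as your blocking control and Imd or Kenny as your specificity control. This comparison matters most for your decision.

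4. Verify that the Imd-side dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. If they do, yet spare the Spätzle response, treat your hits as Toll candidates. If they lower both responses, look for unintended Imd stimulation. Put your hits through the Attacin A assay too, since a role in Imd signalling needs its own evidence.

5. Co-silence each of the two signal-raising hits with MyD88 and, separately, with Imd. Loss of the increase tells you which adaptor is needed. It does not put the hit upstream, since a downstream inhibitor could be restraining that adaptor's basal signal.

6. Choose crosses from those assignments. Measure several target genes in infected and uninfected flies, because targets can move in opposite directions. Do not carry the Dorsal and Relish requirement over to adults, where Dif is the main Toll effector.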